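**Handout: What selection rules leave out**

A rule fitted to familiar examples loses the real cases that depart from them. On immunoblots, the junction protein claudin-23 can appear several times larger in colon cells than in engineered controls, probably because it remains in assemblies. Anyone who trims the membrane to the expected size throws away the signal and finds nothing.

**Exercise**

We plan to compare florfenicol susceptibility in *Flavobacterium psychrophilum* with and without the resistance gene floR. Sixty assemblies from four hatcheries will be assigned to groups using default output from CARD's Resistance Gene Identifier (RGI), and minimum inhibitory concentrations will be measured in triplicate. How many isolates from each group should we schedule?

**Solution**

The groups depend on a boundary drawn before anyone inspects the candidates, so unusual positives may be filed as negatives. RGI's bitscore cutoff is the cut through the membrane, and its hidden Loose category is the discarded strip. Missed carriers would shrink one group and contaminate the other.

Group sizes must therefore wait. Even a complete floR with 99% protein identity can miss the cutoff in this species. Run RGI with `--include_loose`, provisionally accepting at least 80% identity and 80–120% of reference length, aligned over most of the reference. Screen all sixty with ResFinder too, and settle disagreements by direct alignment. Then set the numbers from the confirmed groups, testing every carrier if they are few.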